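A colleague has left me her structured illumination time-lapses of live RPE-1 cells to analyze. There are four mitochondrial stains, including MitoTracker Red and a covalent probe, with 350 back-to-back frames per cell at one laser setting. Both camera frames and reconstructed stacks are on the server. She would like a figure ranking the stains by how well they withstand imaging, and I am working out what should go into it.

What she needs to know is how long each stain shows mitochondria. One outline per cell cannot tell me that. Light damage can send dye into the endoplasmic reticulum (ER), where it still emits and survives background subtraction. A probe that fades in place could then rank below one that has abandoned its target.

First I will check that the cells started about equally bright, since otherwise she may need to adjust loading. If the software rescaled each reconstruction, my intensities must come from averaged camera frames.

The masks deserve most of my time. I will lightly smooth a duplicate in Fiji and compute a fresh Otsu threshold at every time point, treating all four stains alike. That follows moving mitochondria and avoids a constant cutoff discarding them as they dim. I will review the start, midpoint and end of each movie. Once ER gets in or faint tubules drop out, the curve ends, unless she can supply an independent mitochondrial marker.

Back on unfiltered pixels, I will collect mean intensities for the mask (M), a fixed cell outline (C), cytoplasm outside a slightly expanded mask (O) and nearby empty glass (B).

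The main panel will show [M(n) − B(n)]/[M(1) − B(1)] over frame number n, with C treated likewise. I will tabulate frames to 20% loss and last-frame retention, in case differences emerge late.

A second panel will show (O − B)/(M − B). An upward trend, early brightening or better retention in C than in M would prompt me to request ER-marker cells for confirming line profiles.

A third will show phototoxicity as frames until the full width at half maximum across reconstructed tubules reaches 1.25 times baseline.

Neither the segmentation nor the ratio is an established standard, so I will rerun with slightly higher and lower thresholds. The legend will say "usable signal", because separating bleaching from leakage and swelling would take immobilized dye.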